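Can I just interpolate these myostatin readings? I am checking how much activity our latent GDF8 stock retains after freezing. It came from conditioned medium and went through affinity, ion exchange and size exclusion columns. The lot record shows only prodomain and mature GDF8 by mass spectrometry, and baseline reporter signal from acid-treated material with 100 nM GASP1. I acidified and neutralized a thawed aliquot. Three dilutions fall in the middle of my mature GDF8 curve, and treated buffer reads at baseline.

Best answer: Yes. Interpolation becomes misleading with partly purified medium, where acid may awaken host factors that drive the same SMAD2/3 reporter. There you would count only antagonist-sensitive activity, backed by an acidified mock purification and activation with a tolloid protease.

Your lot is highly purified, however, and GASP1 already abolishes its signal. Freezing will not introduce host proteins. Read each well against the GDF8 curve, multiply by its dilution factor, and average the estimates if they agree. Compare that value, in mature GDF8 equivalents, with the activity before freezing.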